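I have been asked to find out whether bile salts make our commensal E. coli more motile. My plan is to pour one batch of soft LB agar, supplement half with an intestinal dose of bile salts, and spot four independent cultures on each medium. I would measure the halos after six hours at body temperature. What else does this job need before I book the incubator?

I am assuming that one batch of agar gives me one kind of gel. Yet bile salts can leave soft agar weaker and its halos wider, so I could credit the cells with too much. Perhaps a slack gel is easier to cross, or perhaps bile wets the surface or alters swimming. A diameter cannot tell me which.

I need blank plates first. I will warm both kinds to 37°C, set identical small beads on them, and compare sinking depths after the same interval. If the beads go deeper with bile, I will try raising the agar in that medium until they stop at the control depth. Tuning the recipe until the halos agree would wipe out the very difference I am looking for.

Then I can inoculate plain, original bile and reinforced bile plates together. If reinforcement removes the extra spread, softening is the likely explanation. Any claim about motility also needs growth rates and broth videos, with and without bile, scored for speed and the fraction swimming. I will pour the blanks before starting any cultures.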